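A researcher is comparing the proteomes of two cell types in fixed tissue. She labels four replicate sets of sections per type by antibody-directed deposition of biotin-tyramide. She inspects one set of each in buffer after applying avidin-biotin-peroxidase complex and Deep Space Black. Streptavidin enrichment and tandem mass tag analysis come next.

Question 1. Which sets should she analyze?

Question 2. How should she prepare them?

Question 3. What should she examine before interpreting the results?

Answer 1. The customary choice is unstained sets only, which sacrifices precision over presumed blocking by avidin. She should analyze all eight, since stained tissue remains usable after hot detergent extraction.

Answer 2. Each set needs separate sonication in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, one hour at 99 °C, capture at 2% SDS and its own tag.

Answer 3. Because validation is sparse, she should see whether stained sets group with their counterparts on a principal component plot. Consistent displacement beyond replicate scatter warrants a covariate or exclusion.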